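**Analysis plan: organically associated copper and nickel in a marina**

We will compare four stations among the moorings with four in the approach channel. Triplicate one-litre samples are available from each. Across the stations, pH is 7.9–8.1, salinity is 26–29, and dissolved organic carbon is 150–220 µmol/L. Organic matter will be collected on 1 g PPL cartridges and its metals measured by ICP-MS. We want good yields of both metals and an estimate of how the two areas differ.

The conventional approach is to load water at its natural pH to protect the complexes, and its weakness is that charged ligands pass through the sorbent with their metals. In fresh river water, this makes acidification to pH 2 worthwhile, since retaining about four times the carbon roughly doubles copper and nickel yields despite some dissociation. That benefit disappears for these two metals by a salinity of about 17. Our lowest salinity is 26, and we are not measuring cobalt, which would generally still favour acid. We will therefore load at natural pH.

Each sample will be filtered, and subsamples will be saved for organic carbon and total dissolved metals. Cartridges will be conditioned with methanol followed by ultrapure water. We will record the volume of unadjusted filtrate and apply it slowly. The largest carbon load will be 0.22 mmol, comfortably below the ceiling of about 1 mmol per gram.

Salt will be removed with the standard rinse of two cartridge volumes of 0.01 M HCl, applied identically to every sample. After drying under nitrogen, each cartridge will be eluted with 6 mL of methanol into a preweighed vial, and the eluate volume will be calculated from its mass. A known portion will be fully evaporated, dissolved in 1 M nitric acid with a rhodium internal standard, sonicated for 10–15 minutes and analysed. Procedural blanks will accompany every batch.

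For each metal, we will divide the blank-corrected amount in the whole eluate by the water volume to obtain a concentration, and by the total dissolved amount loaded to obtain a recovery. Triplicates will be averaged within stations. We will then estimate the difference between moorings and channel, with a 95% confidence interval, treating stations as the replicates.

Results will be described as copper and nickel extractable by PPL at natural pH, since the cartridges capture only part of the organically associated pool.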